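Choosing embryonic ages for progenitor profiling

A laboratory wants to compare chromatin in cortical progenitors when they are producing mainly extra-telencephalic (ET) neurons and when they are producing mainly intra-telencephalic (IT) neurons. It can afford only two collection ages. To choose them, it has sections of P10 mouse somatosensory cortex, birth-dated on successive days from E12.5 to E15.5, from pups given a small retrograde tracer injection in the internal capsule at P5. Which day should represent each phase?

The customary rule, that untraced neurons are IT, would wrongly nominate E12.5 as an IT-producing age and invert the comparison. Small capsule injections chiefly capture E13.5 births and miss the earlier, non-callosal cohort. Before choosing ages, saturate the corpus callosum of additional birth-dated pups with fluorescent cholera toxin B at P5, while transient IT axons remain. At P10, calculate the labeled share of each cohort's excitatory neurons, layer by layer, in the opposite hemisphere. Choose the IT age from those positive counts. Expect E14.5 or later for IT, and E13.5 for ET.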